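Anyone testing an antiviral coating would assume that uncoated steel does nothing. During long wet contact, however, some steel sharply reduces the recovery of certain viruses, and a working coating seems to add little. A plastic surface, tested alongside, exposes the problem. A comparison reveals only the gap between two treatments, and either may be responsible.

**Exercise.**

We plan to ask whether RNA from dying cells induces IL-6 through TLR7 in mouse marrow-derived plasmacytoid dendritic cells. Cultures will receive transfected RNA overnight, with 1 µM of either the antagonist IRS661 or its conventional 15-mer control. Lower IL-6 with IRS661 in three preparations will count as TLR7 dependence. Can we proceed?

**Solution.** IRS661 corresponds to the coating and the 15-mer to the steel, but nothing corresponds to the plastic. The direction of error must come from knowing the reagent. At this dose the 15-mer can induce IL-6 and IFN-α by itself and amplify agonist-driven IL-6, although agonist-driven IFN-α looks normal. It could therefore open a gap between the groups even if the RNA never engages TLR7.

Add vehicle wells, and replace the 15-mer with 1 µM of a fully phosphorothioated 20-mer scramble of IRS661. Its design should remove the 5′ inhibitory motif without creating CpGs or guanine runs. Test all three treatments with medium, transfection reagent alone and complexed RNA, reading both cytokines. Reject a scramble that stimulates, and titrate down one that inhibits, keeping the antagonist equimolar. Credit inhibition only when vehicle and scramble give the same answer.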